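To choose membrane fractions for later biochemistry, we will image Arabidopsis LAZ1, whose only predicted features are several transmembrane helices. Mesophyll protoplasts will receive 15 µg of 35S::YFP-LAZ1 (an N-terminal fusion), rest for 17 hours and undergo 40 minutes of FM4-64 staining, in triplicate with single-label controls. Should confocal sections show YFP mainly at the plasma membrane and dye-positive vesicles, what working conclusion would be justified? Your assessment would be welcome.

You could reasonably conclude that LAZ1 resides mainly at the plasma membrane and in endosomes in these cells, and choose those fractions for the biochemistry.

FM4-64 enters the plasma membrane first and is then internalised. At 40 minutes it chiefly marks early endocytic compartments, including the trans-Golgi network, whereas reaching the tonoplast usually takes hours. Your single-label controls will distinguish real overlap from bleed-through, and the triplicates will establish that the pattern repeats.

Could the N-terminal YFP be hiding a targeting signal? That would matter most if LAZ1 began with a cleavable signal peptide or an organelle transit peptide, and neither is predicted. Multipass proteins without these generally enter the ER membrane through their hydrophobic helices, which remain available behind YFP. A fusion that failed to insert or fold would also tend to appear in the cytosol, ER or aggregates, whereas yours would have reached the cell surface. The tag is therefore unlikely to explain the pattern. Prepare microsomes, then enrich for plasma membrane and endosomal fractions.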